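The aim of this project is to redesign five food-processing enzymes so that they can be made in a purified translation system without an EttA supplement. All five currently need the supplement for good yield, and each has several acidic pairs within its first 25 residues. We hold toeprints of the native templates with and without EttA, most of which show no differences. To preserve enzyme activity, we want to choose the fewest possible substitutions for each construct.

Substitutions will be chosen only after the sites have been remapped. The existing gels could miss the relevant pairs, because ribosomes destabilised by an acidic peptide probably leave the mRNA and give no signal.

Each native template, and variants with one pair neutralised to asparagine or glutamine, will be translated with buffer, active EttA or ATPase-deficient EttA-EQ2. This mutant stays bound and can capture ribosomes at otherwise invisible sites. Both proteins will start at 5 µM. An EQ2 initiation band is expected, and we will reduce the dose if it is the only band. Retapamulin lanes, ribosome-free lanes and ladders will support placement of P sites 15–16 nucleotides upstream of each stop.

A pair will be shortlisted when neutralising it removes either an internal EQ2 band or a buffer band that active EttA clears, always comparing like treatments.

Since the approach has been tried on few templates and position does not identify the causal residue, shortlisted residues will be mutated singly in reporters. We will adopt the smallest change that gives good yield without EttA and retains enzyme activity.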